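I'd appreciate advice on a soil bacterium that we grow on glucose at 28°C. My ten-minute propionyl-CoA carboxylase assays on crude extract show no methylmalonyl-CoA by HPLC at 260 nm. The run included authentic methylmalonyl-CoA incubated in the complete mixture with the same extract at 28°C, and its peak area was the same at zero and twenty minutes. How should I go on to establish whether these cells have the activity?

Direct HPLC is the standard assay, and it misleads when the thioester hydrolyzes before it can build up, especially in hot extracts. Your added methylmalonyl-CoA survived for twice the assay time, however, so newly made product would have survived too. You have no need to look for the free acid.

Stay with HPLC. Check your ATP, magnesium, bicarbonate and propionyl-CoA with a known active carboxylase, then try more extract. If the control works and your samples remain blank, report activity as below detection under these conditions. Test propionate-grown cells too, since the enzyme may need induction.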